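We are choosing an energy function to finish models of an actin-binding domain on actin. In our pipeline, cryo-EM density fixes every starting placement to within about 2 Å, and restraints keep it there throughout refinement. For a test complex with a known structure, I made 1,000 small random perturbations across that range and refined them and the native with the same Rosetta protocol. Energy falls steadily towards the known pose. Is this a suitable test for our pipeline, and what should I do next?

Yes, carry on with local perturbation tests. Missed funnels matter when a function must choose among binding modes across the whole protein surface. Random starts can then flatter it, and competitors should come from replica exchange. Your density and restraints exclude those distant placements, and your perturbations cover the neighbourhood that remains, which is within refinement's usual reach. Repeat the procedure on your other known complexes, plot interface energy against interface RMSD, and check that the best-scoring models are the most accurate. Describe the result as validation for restrained local refinement.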